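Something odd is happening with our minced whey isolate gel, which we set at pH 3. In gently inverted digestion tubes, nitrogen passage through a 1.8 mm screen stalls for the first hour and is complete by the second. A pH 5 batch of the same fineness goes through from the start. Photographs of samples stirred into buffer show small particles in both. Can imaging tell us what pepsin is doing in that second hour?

The late rise could be clumps coming apart. Acid-set whey mince is tacky and can hold together during gentle inversion, so the screen meets much larger objects than you see after stirring into buffer.

Repeat the time course with separate tubes for imaging and screening. Most importantly, slide each imaging sample into a wide dish and photograph it immediately, undiluted and unstained. Tilt it to see what is joined. Leave watershed splitting off, size each joined group as d = 2√(area/π), and total the area fraction above 1.8 mm. Afterwards, disperse the same sample and image it again, treating a nonsticky batch alike to gauge accidental contact.

Photograph the screen residue before a small, fixed rinse. If it disperses into pieces below 1.8 mm, that points to clumping. If intact size falls as passage rises while dispersed size barely changes, separation is the likely cause. Measure free amino groups and pH before crediting pepsin. These paired images have not been validated, so begin with a small replicated pilot.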